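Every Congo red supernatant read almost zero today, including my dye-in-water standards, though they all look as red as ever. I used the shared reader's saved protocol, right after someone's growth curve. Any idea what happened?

The reader was most likely still set to 600 nm from the growth curve. Congo red peaks near 490 to 500 nm and absorbs very little at 600 nm, so visibly red wells would read almost zero. Since your standards failed too, the samples are probably fine.

1. Check the wavelength in today's results file, as the saved protocol may have been overwritten. Set it to 490 nm and reread your top standard and a water blank.

2. If the wavelength was right, look at the raw absorbances. Normal raw values mean that the software subtracted your signal, probably because the plate map assigns a dye-containing well as the blank. Correct the map and turn off any reference wavelength or kinetic baseline subtraction.

3. If the raw values are also near zero, check the selected wells, plate orientation and, on a filter instrument, which filter is actually installed.

If it still fails, read a standard on another spectrophotometer. A normal value there means the shared reader needs attention.

Keep the plate sealed and dark, and reread it with its standards today if you can, because readings at 600 nm cannot be reliably converted. Then save your own named copy of the protocol and check one standard before each run.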